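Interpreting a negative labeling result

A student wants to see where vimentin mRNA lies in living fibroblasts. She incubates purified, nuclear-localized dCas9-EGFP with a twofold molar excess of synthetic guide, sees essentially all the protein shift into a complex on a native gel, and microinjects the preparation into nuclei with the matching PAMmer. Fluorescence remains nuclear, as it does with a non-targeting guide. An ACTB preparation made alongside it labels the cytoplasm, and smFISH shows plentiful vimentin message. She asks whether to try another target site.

A hasty diagnosis of guide shortage would send this student off to build a plasmid she does not need. That shortage arises when cells make dCas9 faster than they can supply it with guide, typically when a CMV promoter is paired with a lone U6 cassette. Even a good spacer can then appear inactive, and the remedy is three to six cassettes with less dCas9.

Here, however, the protein was loaded in a tube, and the gel confirmed loading before injection. The ACTB result also shows that delivery and detection work. The ordinary interpretation therefore stands: the vimentin site or its PAMmer is the likely fault.

She should choose two or three other sites in the transcript, obtain a matching PAMmer for each, and prepare the complexes as before. For each injected cell, she should subtract background from the mean cytoplasmic and nuclear intensities and divide the first by the second. A site that raises this ratio above the non-targeting control should then be checked for colocalization with smFISH and for unchanged vimentin RNA and protein levels.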